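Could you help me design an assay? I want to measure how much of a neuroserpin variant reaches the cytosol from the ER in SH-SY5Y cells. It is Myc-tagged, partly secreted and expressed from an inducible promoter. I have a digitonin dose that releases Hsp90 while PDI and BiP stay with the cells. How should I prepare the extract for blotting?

Most people would worry about rupturing the ER, but your PDI and BiP results answer that.

I would think about what else shares the extract, because a blot pools every compartment that you haven't separated and credits the total to the one you named. Microscopists face this with caveolae, tiny membrane pits that seem to carry proteins actually sitting on nearby clathrin. Staining the neighbour helps tell them apart.

Your variant is partly secreted, so some travels in vesicles between the ER and Golgi. It could appear cytosolic without ever having left the lumen, inflating your estimate.

A 16,000×g supernatant from 293T cells contains such vesicles even when PDI and BiP are undetectable. Yours probably will too, so treat that fraction as an upper bound on free variant extracted. Spin at 16,000×g for 10 minutes, then at 100,000×g for 30, both at 4°C. Follow the vesicle marker ERGIC-53, which should pellet. Finally, immunodeplete both supernatants with anti-Myc and no added detergent, alongside an irrelevant antibody. Free variant should be removed, while enclosed variant should remain.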